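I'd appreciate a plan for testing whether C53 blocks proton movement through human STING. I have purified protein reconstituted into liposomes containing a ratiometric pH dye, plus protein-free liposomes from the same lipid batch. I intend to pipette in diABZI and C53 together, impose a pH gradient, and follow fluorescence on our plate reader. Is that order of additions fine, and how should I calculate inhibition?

Yes, add them together. Order matters in cells, where early C53 can keep STING from reaching the Golgi while leaving TBK1 phosphorylation intact. A lost response could then be due to either failed trafficking or a blocked pore. Your protein already sits in liposomes and has no journey to make, so the ordinary flux assay answers your question.

1. Prepare STING liposomes with vehicle, diABZI alone, C53 alone, and both compounds. Match the solvent concentration, lipid amount and incubation time throughout.
2. Give protein-free liposomes the same four treatments. These reveal background leak and any effects of the compounds on the dye or bilayer.
3. Equilibrate the plate to the assay temperature and record a stable baseline.
4. Impose the same pH gradient in every well and begin reading immediately. If you use potassium and valinomycin to prevent charge buildup, keep them identical across conditions.
5. Finish with a protonophore to collapse the gradient and confirm that the dye still responds.
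6. Convert fluorescence ratios to pH using liposomes equilibrated in buffers of known pH, and fit the early linear part of each trace.
7. Subtract the matching protein-free slope from each STING slope.
8. Calculate percent inhibition as 100 × (1 − corrected rate with both compounds ÷ corrected rate with diABZI alone).
9. Repeat over a range of C53 concentrations and with independent reconstitutions.

A dose-dependent fall in the corrected rate, with little change in protein-free liposomes, supports inhibition of proton flux through STING.

If you later move into cells, check STING's location by microscopy, since findings on the trafficking effect vary among groups. Your present experiment can go ahead as designed.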